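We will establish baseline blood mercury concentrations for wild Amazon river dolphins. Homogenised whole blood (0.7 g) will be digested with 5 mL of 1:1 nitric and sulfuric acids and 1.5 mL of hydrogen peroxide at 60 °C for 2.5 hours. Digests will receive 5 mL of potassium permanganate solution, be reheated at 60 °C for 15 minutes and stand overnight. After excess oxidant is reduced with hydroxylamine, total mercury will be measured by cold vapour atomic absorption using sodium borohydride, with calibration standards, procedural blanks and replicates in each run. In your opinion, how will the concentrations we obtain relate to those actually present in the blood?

Most mercury in a fish-eating dolphin's blood will be methylmercury bound to protein thiols, so I first ask whether this fairly mild digestion frees it. Blood is a soft, low-fat matrix, and 0.7 g contains only roughly 0.15 g of solids. Several millilitres of strong acid with peroxide should break that down in 2.5 hours, and warm permanganate followed by overnight standing should finish the conversion to mercuric ion. Borohydride is also more forgiving of residual organic mercury than stannous chloride. A serious underestimate would require a sizeable fraction to resist all of these steps, which I think unlikely.

Next I consider escape during heating and standing. The readily lost form is elemental mercury, whereas this acidic, oxidising mixture holds it as dissolved mercuric ion, and 60 °C is gentle. I would roughly estimate losses of a few percent at most, too little to alter a baseline. That protection weakens once hydroxylamine is added, so I would measure promptly afterwards.

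I also wonder whether leftover peroxide could consume the permanganate. Much of it should already have reacted or decomposed during heating with iron-rich blood, and exhaustion would be visible as a digest that loses its colour. If the purple persists overnight, there was enough, and any tube that clears can be topped up, with its blank treated alike.

I therefore expect the measured concentrations to closely match the true total mercury in the blood, within ordinary analytical error of roughly 10 percent and without a substantial low bias. They will represent methylmercury and inorganic mercury together, per wet mass of whole blood. A certified blood material or methylmercury spike would document the recovery, but I see no reason to change the digestion.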